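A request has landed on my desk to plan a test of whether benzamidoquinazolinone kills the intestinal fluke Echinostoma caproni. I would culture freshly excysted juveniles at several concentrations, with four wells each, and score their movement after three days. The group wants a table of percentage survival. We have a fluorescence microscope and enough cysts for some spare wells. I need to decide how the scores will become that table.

Clearly moving flukes can go straight into the alive column. The still ones are my difficulty. In cultured, newly excysted Fasciola hepatica juveniles of the Italian strain, this compound cuts movement by about 90% while leaving most viable. Niclosamide stops those juveniles completely, and most still stain as alive after three days. I cannot assume that Echinostoma responds alike, but if it does, treating stillness as death would make a poor killer look excellent. I will therefore stain my own animals.

1. I will set up replicate solvent-only and killed controls. The first killing treatment to try in susceptible Fasciola is 40 µM triclabendazole for 72 hours, but that does not guarantee dead Echinostoma. For this species, I will first try heat-killed juveniles.
2. Immediately after the final movement score, I will wash the same flukes three times with phosphate-buffered saline at 37°C.
3. I will add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. Enzyme activity turns the first green, while the second stains membrane-damaged cells red.
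4. I will incubate for 20 minutes at 37°C in the dark and image both channels.
5. I will inspect the controls before anything else, since they show whether the recipe works in this species. Unless solvent flukes are green, killed flukes are red and the staining is clear, I must fix the stain before estimating survival.
6. I will count green-only animals as viable and red-only animals as dead, keeping ambiguous ones in their own column.

Motionless green flukes will be described as immobilised but viable on day three. Should the group ask about recovery, my first attempt would be to wash out the drug and continue culture.

My table will show motility inhibition and survival separately, with survival marked "not determined" until the stain works. I will call the compound lethal only if deaths exceed the solvent control across replicate wells.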